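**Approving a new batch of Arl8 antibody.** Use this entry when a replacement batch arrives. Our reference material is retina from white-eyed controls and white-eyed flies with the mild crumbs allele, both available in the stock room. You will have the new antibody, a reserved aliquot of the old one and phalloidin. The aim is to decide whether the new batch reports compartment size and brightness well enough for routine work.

1. Give adults five days of 12-hour light at 2,100–2,500 lux, measured at the vials, at 25°C. Both the mutant phenotype and reliable control patterns depend on light, so dimly housed stocks could make good antibody look bad.
2. Keep nights completely dark. This allele remains intact for ten days on the cycle, while constant light produces clusters in controls too.
3. Supply carotenoids in the food, because the defect requires vitamin A.
4. Dissect about six hours after lights-on and stain with both batches in parallel, so that handling is matched.
5. Examine the old batch first, because it tests the tissue. Expect control Arl8 rows near the rhabdomere bases and intact rhabdomeres by phalloidin. Absent rows with few clusters suggest inadequate light.
6. Compare spot size and intensity relative to controls. Approve the new batch if it likewise shows larger, brighter mutant spots. Counts do not separate these genotypes.
7. Pilot again after changing lamps or stocks. These settings rest on one allele in one laboratory, and some mutants degenerate under weaker light.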